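Dear student,

It is easy to read a normal PCR ratio as proof that papillomavirus has not integrated into human DNA. But a short target loses signal only when a break or deletion interrupts it, and disruptions elsewhere go unrecorded.

Brain sections that are blank with a very sensitive metal stain often contain silver or mercury by mass spectrometry, probably because the stain responds only to certain inorganic deposits. Each test sees a subset, which we mistake for the whole.

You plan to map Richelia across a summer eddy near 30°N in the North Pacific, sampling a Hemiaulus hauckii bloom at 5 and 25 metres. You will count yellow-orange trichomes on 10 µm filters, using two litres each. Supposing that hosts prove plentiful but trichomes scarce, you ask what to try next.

Your colour criterion is as selective as that short target or that stain. Symbionts outside it would be scored as absent, and you might report a bloom living without its partner. Filtering more water would only repeat the omission.

Richelia in these blooms can emit only red, and filters can hide it even when more than 99% of hosts contain it. Orange symbionts in nearby Rhizosolenia are no reassurance. Take a gentle tow at each station, count living hosts on glass, and crush them slightly. Look for trichomes with terminal heterocysts, recording a negative only after dispersing the contents. Then multiply your filter counts of hosts by prevalence and by heterocysts per positive host, stating that you assume the tow's ratios hold at both depths.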